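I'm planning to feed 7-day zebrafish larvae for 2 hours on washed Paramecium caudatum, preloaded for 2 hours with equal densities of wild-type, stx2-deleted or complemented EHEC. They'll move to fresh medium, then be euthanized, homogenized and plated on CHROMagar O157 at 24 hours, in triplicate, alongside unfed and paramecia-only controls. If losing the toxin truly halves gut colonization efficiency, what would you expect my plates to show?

My first question is whether equal bacterial densities at loading give equal doses to the fish. Paramecia digest their prey, so if Stx2 protected the bacteria or harmed the carrier, the strains could arrive in different numbers. Complementation would not expose this, because it would restore that effect too. To mimic the proposed result, though, the deletion would have to roughly halve the viable load. These are otherwise matched strains, taken up by filter feeding and delivered within a few hours. Stx2 is released mainly when a small fraction of cells lyse, and I see no strong reason for it to change digestion in Paramecium that much over this interval. Plating lysed, washed paramecia at feeding would document the dose, but I expect similar loads.

I also wonder whether the colonies will represent EHEC established in the fish. Resident bacteria can grow on CHROMagar O157, but the unfed and paramecia-only controls will reveal any that look mauve, and the colour does not depend on stx2. Larval gut transit takes hours, so most of the original meal should have passed by 24 hours. Bacteria on the skin or in carried-over medium could dilute the difference, but after ordinary rinsing they are unlikely to rival the gut population.

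I would therefore expect mauve colonies from all three exposed groups, with the deletion strain giving about half the wild-type CFU per larva and the complemented strain returning to near wild type. For illustration, 200 wild-type colonies would correspond to roughly 100 mutant colonies at the same dilution. Both controls should have no mauve EHEC colonies, though blue or colourless residents may appear. A halving is only 0.3 log units, so I would expect a lower average with overlapping individual counts, which three replicates may not resolve clearly.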